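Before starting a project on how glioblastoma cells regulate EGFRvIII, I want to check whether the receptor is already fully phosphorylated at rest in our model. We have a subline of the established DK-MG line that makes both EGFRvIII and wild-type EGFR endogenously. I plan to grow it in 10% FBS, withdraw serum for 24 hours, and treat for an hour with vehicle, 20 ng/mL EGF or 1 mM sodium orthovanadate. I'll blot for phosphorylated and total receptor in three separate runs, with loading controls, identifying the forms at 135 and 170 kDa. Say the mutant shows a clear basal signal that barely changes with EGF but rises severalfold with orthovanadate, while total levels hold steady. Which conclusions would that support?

Consider what the receptor experiences. After a day without serum, EGFRvIII is still gaining phosphate through ligand-independent kinase activity and losing it to phosphatases. EGF changes little because the mutant lacks much of the binding region. Orthovanadate slows removal, so phosphate accumulates, and a severalfold rise at constant total receptor requires sites that were previously empty.

An hour of vanadate can also activate other kinases and stress the cell. That affects who fills those sites, but they still had to be vacant. Dephosphorylation during harvest could understate the basal signal, though it would have to erase most of it, which is unlikely with rapid, cold lysis and phosphatase inhibitors in every sample. Long-term culture may have shifted the kinase–phosphatase balance, but your question concerns this model, so that only limits extrapolation to tumours.

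You could conclude that EGFRvIII in this serum-starved subline is constitutively but only partly phosphorylated at the detected sites, and is most likely restrained by tyrosine phosphatases. A fourfold rise would put basal occupancy at roughly a quarter or less. It is also largely unresponsive to EGF at one hour, with a response at 170 kDa confirming that the ligand worked. The experiment wouldn't identify the phosphatase or show increased downstream signalling.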